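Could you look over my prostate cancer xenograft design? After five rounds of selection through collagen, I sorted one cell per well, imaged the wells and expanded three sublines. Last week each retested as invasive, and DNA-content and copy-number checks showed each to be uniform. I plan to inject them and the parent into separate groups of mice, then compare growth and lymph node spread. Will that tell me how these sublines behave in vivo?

Yes, go ahead with that comparison. Such designs become misleading when the selected material is an uncloned pool, because leftover parental-like cells can build the tumors while the selected cells get the credit. Each of your sublines began as one imaged cell and was verified last week, so you have no need to add barcodes or measure subpopulations in every lesion.

Inject cells close to the passage you checked, matching viable cell number, site and vehicle across groups. Choose group sizes for the smallest difference you care about, randomize the mice, and have someone unaware of the groups take the measurements.

Record tumor incidence and growth, and examine the same lymph nodes by histology in every animal. Consider primary tumor size when comparing spread, since larger tumors may seed more deposits.

Report each subline against the parent separately, with the mouse as the experimental unit. You can attribute the lesions to the clone injected. Agreement among the three would strengthen the association with invasiveness, although clones can share other traits that affect growth.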